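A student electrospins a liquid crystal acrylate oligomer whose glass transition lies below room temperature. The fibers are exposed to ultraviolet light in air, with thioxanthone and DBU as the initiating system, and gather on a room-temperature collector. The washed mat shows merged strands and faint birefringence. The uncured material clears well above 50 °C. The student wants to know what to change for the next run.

Question 1. What would the quick verdict, "the collector was too warm," get wrong?

It counts the effect of temperature on flow and overlooks its effect on curing. Nothing but crosslinking sets these soft fibers, so cooling may leave them liquid for longer. Generic activation energies cannot reliably tell which effect wins.

Question 2. What should the student try, and why?

The student should bring the collector surface to about 50 °C and aim for early gelation, using 8–16% thioxanthone and 12–20% DBU by oligomer mass. Warming can improve shape and alignment together. The likely explanation is that reactive ends move and add faster while oxygen interferes less.

Question 3. How can the student tell whether it helped?

The student should make otherwise identical mats with and without heat, wash them in dichloromethane, and then judge shape by electron microscopy and alignment by polarized microscopy. Either property can fail alone. The check is needed because the size of the benefit is unknown and its mechanism is inferred. An infrared heater may also speed drying.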